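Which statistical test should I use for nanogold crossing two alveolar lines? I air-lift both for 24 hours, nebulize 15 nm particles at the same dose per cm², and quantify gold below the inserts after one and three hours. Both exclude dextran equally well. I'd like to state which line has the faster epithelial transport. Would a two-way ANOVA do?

ANOVA can't separate the cells from the liquid above them. After a day, one line's layer may be severalfold deeper, diluting the gold and extending its path, so early crossing could look slow. Before nebulizing, measure that liquid on unrinsed spares: depth (µm) = 10 × volume (µL) / area (cm²). Treat anything under 10 µm as an upper bound of 10, and add your nebulizer's contribution. Afterwards, assay two apical rinses apart from cells and basal medium, including a next-day timepoint. If the deeper culture retains gold and then catches up, depth is a plausible but unproven explanation. Check by equalizing it.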